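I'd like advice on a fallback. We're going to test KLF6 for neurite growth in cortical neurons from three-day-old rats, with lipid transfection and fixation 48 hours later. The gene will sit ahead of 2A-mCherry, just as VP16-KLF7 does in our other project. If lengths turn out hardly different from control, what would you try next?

I'd look first at what you inherited from the other project: a way of attaching a marker. Proteins can differ sharply in what additions they tolerate, even when closely related, so a borrowed design can hide a real activity.

For you, that would mean red neurons with little extra growth, and KLF6 wrongly crossed off. Your young neurons also grow well unaided, which may make a gain harder to see, but changing age alone would leave the construct problem. The 2A-mCherry arrangement can wipe out most of KLF6's effect, although VP16-KLF7 works in it. We don't know why.

Switch, ideally now, to untagged KLF6 with its stop codon under CMV. Add a separate EGFP plasmid at one part to four parts KLF6, and treat an EBFP control identically. Include neurons from about day 7, stain to check that green cells overexpress KLF6, and trace at least 200 per condition after two to three days, comparing means from at least three litters.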